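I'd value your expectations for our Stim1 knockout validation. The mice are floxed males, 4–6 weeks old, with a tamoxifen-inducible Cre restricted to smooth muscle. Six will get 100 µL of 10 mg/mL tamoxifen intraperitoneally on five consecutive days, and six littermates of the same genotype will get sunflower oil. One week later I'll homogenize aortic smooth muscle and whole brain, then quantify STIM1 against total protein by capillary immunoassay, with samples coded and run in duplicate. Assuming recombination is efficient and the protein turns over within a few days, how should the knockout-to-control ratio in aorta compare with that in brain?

My first thought is that the groups differ in tamoxifen exposure as well as deletion, so a drug effect on STIM1 or total protein would not cancel. Some tamoxifen may linger after a week, but it would have to change STIM1 severalfold, and selectively in aorta, to imitate an efficient knockout. That seems unlikely. Leaky Cre activity in the oil controls could narrow the difference, but it is usually small beside induced recombination.

Next I consider what each homogenate contains. Brain vessels will lose their smooth muscle STIM1 too, but those cells supply roughly a percent or less of brain protein, while neurons and glia express plenty of STIM1. That loss should disappear into assay noise. The aortic sample is mostly targeted cells, although residual endothelium and adventitia will leave some signal. Its abundant matrix protein affects both groups similarly and should cancel in the ratio.

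I therefore expect a much lower knockout-to-control ratio in aorta, roughly 0.1–0.3, against about 1.0 in brain. With a half-life of two to three days, the 7–11 days since dosing allow most existing protein to disappear. That pattern would support efficient, tissue-selective deletion, and a small aortic remainder would not indicate failure.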